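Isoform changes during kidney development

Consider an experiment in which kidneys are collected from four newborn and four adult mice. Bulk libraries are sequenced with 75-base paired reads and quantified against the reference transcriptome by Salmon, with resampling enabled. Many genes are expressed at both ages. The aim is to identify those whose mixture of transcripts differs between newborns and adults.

Overlapping isoforms compete for reads, making their estimated counts noisier than ordinary counts. The remedy is count ÷ overdispersion, with both quantities obtained from catchSalmon. Its value depends on the model: edgeR, limma and DEXSeq improve, DRIMSeq hardly does, and satuRn ranks transcripts worse and should receive uncorrected estimates.

Small groups like these yield few satuRn discoveries. Instead, filter and normalize the quotients, then apply glmQLFit and diffSplice in edgeR 4.6 or later, which combines far greater power with false discovery control. Because laboratories report differing outcomes, readers should compare dispersion plots before and after correction; ambiguous transcripts should return to the curve.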